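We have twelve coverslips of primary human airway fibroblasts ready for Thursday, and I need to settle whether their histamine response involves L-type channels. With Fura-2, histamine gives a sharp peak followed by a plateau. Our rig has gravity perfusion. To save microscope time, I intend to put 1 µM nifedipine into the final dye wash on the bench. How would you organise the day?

Give the nifedipine on the microscope with the camera running. It can trigger its own Ca²⁺ signal in fibroblasts from the lung, and on the bench that would go unseen while distorting the histamine response. The evidence is limited, so let your cells decide.

Spend three coverslips on 50 mM KCl, swapped for equimolar NaCl, followed by histamine. If they respond only to histamine, L-type channels probably contribute little, and the rest are better spent on Ca²⁺ removal and add-back.

If potassium works, record a two-minute drug-free baseline on fresh cells, then all ten minutes of nifedipine or vehicle perfusion. Wrap the reservoir in foil and take brief ratio pairs every 5–10 seconds, since ultraviolet destroys the drug. Calculate ΔR = R − R₀ per cell, using the background-corrected ratio and its pre-drug mean. Real increases brighten the 340 nm signal and dim the 380 nm signal.

If ΔR exceeds vehicle and noise, even briefly, switch to an unrelated blocker and pilot that too. If it stays flat, add histamine in nifedipine and compare peak and plateau, counting coverslips as replicates. Claim involvement only if the blocker also reduces potassium-evoked entry.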